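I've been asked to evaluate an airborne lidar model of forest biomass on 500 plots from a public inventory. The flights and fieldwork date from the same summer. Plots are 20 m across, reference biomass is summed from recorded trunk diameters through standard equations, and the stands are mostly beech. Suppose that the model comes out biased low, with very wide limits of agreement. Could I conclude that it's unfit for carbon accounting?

Growth between flight and survey would be most people's first objection, but a single summer leaves little room for that. What holds my attention is that each reference is built from dozens of individual entries. A total inherits the worst mistake among its parts, and a handful of badly wrong totals can dominate any statistic based on squared differences.

Here the entries are diameters. A 32 cm trunk entered as 320 cm would add a giant that the lidar never saw, and since biomass rises much faster than diameter, the equations would magnify the slip. The model would appear both low and imprecise, exactly the result I'm supposing, and I could reject a serviceable method. I don't know that this inventory has such entries, but that result alone couldn't tell me.

I'll therefore examine the inventory before opening the predictions. I'll list the quartiles and extremes of plot biomass, compare each diameter with the range for its species, and confirm that the trees sum to the plot totals. Flagged trees get checked against field sheets or photographs. Real veterans stay, documented slips are fixed and their plots recalculated, and irreparable plots leave the corrected set. Then I'll report mean absolute error and agreement limits against both the original and corrected references, with a count of changes. Only poor agreement that survives correction will count against the model.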